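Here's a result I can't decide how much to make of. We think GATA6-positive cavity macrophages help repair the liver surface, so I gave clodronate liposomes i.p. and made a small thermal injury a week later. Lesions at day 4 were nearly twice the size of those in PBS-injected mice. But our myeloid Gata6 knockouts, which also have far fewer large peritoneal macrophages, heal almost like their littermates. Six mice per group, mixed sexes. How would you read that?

I'd read it as evidence that clodronate impairs healing, but not yet that GATA6-positive macrophages are responsible. These are the explanations I'd consider, likeliest first:

1. Clodronate removed other cells too. Given i.p., it drains into blood and reaches Kupffer cells and splenic macrophages. Even a low dose can remove most Kupffer cells within a day, and probably some omental macrophages, so don't count on titrating down to spare them. A week later, the liver may be depleted or refilled with monocyte-derived cells, whose effect on healing is uncertain.

2. The knockout is a weaker test. Residual cavity macrophages may be enough for a small lesion, and lifelong deficiency allows compensation. Check whether macrophages still cover the wound in the first 24 hours.

3. Clodronate left the cavity inflamed. Count lavage neutrophils and monocytes on the day you would injure, and use PBS liposomes as the control if you used plain PBS.

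4. The experiments differ less than they seem. Six mice of mixed sex could hide a moderate knockout effect, especially as these macrophages differ between sexes. Plot individual animals by sex and compare confidence intervals for the two effects.

Start by staining uninjured liver, including the capsule, for F4/80, CLEC4F and TIM4, since you may already have suitable blocks. Replacement Kupffer cells express F4/80 and acquire CLEC4F but initially lack TIM4, so normal totals with a lower TIM4-positive fraction indicate replacement. Next time, also sample lavage, liver and omentum 24 hours after dosing and on the day of injury.

The most informative next experiment is an add-back: give clodronate-treated mice about one to two million sorted, sex-matched, congenically marked large peritoneal macrophages i.p. a day before injury, and confirm that they survive and reach the wound. Check the omentum too, as they can settle there after depletion. Rescue would support your hypothesis, while failure despite good engraftment would point to other cells. If transfer is impractical, deplete by peritoneal lavage, with a sham control.

Size the repeat from your observed variance, measure blind, and include an early time point to confirm equal starting burns, plus day 7 to distinguish delayed from failed repair.

Either outcome is plausible, as the role of these cells in liver repair is unsettled.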